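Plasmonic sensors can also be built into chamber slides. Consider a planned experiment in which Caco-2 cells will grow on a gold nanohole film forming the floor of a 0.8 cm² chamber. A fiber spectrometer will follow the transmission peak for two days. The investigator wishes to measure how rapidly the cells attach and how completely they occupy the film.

A nanohole film senses only a thin layer above the metal, so a light inoculum on untreated gold risks a weak trace. On gold nanocup plates, Caco-2 cells attach better and give stronger signals with polyethyleneimine (PEI) than with no coating, poly-L-lysine or collagen IV. In that format, 20,000 cells per well give a stable signal, while 10,000 give a sparse one. The advantage is unproven on nanoholes and varies between laboratories even on nanocups, so the nanocup recipe serves as the starting point.

Scale it by area. A standard 96-well floor is about 0.32 cm², making this chamber 2.5 times larger. Apply 125 µL of 100 µg/mL PEI for two hours at 37°C, making sure that the floor is covered. Wash twice with sterile water to clear the toxic unbound polymer, then add 50,000 cells in 250 µL.

In the first experiment, seed bare chambers in parallel and provide cell-free blanks for both surfaces. Compare corrected peak shift, microscopic coverage and viability over 48 hours. Make PEI routine if shift and coverage both increase in healthy cultures.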